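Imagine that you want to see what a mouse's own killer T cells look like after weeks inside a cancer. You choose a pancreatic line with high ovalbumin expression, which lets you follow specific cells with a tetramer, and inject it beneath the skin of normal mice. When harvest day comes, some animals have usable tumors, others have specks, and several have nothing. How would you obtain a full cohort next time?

Most people suggest more cells, but early CD8 immunity can reject those too. Instead, accompany inoculation with a single intraperitoneal injection of 200 µg of depleting anti-CD8. Tumors can then establish in every animal. Have you sacrificed your readout? No, because within about three weeks CD8 cells rebound, crowd the tumor and express exhaustion markers. Verify that in your own line.

For immunotherapy, add undepleted treated controls and stain for CD103, a residency marker. Disrupting immunity at implantation can prevent cures by radiation plus anti-CTLA4, although beginning that therapy three weeks after depletion remains untested.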